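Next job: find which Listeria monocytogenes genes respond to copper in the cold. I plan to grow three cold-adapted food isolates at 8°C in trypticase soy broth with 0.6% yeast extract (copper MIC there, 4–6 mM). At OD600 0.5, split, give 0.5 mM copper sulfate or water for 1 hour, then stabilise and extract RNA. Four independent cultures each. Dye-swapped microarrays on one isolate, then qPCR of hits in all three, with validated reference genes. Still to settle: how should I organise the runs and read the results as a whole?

Run this as a paired experiment in four blocks, and read reproducible differences from the water controls as the early response to sublethal copper at 8°C.

Each block should contain one independent culture of each isolate. Split each at OD600 0.5, using flasks and additions already at 8°C, and stagger the starts so that every half gets exactly one hour. Stabilise immediately, then extract both halves together in random order. Hybridise each copper sample against its own control, balancing dye orientations. Dye swaps of the same RNA are technical repeats, so the sample size remains four.

Select array hits using a false discovery rate of 5% and an effect threshold set beforehand, such as twofold. For qPCR, keep pairs on the same plate, normalise to the validated references, and analyse paired ΔCq differences within each isolate.

Could the hits simply reflect slowed growth? That would need a dose near the inhibitory range, and 0.5 mM is only an eighth to a twelfth of the MIC in this medium. At 8°C, doubling takes very roughly ten hours, so one hour is about a tenth of a generation. Both halves will be harvested at essentially the same density and growth phase. Transcription can respond within that hour, but substantial growth inhibition is unlikely at this dose, so the design can stay as planned.

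Read the results by operon and function. Induction of the csoR-copA-copZ copper homeostasis operon would be the natural sign that the treatment worked. Genes moving the same way in all three isolates form the shared response, while those confirmed in only one or two are candidates for strain differences. Because discovery uses one isolate, report the final list as its copper-responsive genes, with conservation tested in the other two.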